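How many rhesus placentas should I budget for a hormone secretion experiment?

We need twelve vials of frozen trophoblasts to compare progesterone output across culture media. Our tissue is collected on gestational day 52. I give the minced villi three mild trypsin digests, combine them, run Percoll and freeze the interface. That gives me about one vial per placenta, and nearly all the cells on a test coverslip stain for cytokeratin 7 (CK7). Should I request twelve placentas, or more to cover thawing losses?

Remeasure your yield before ordering, because most usable trophoblasts may still be in the tissue you discard. Early digests tend to give few cells that freeze poorly. Around half can carry vimentin as well as CK7, so your coverslip would count these unidentified cells as trophoblasts. Later digests can give far more cells at over 90% purity, with little stroma after Percoll and plating.

Digest your next placenta eight times at 37 °C. Use 0.1% trypsin and then 0.2% for two unshaken 10-minute rounds, followed by six shaken 30-minute rounds in 0.2%. Add serum to each supernatant to 10%. Pool rounds 4–8 separately from 1–3, filter, and spin on 30%/65% Percoll for 20 minutes.

After 24 hours on collagen, co-stain both pools. Purity is 100 × (CK7-positive cells − double-positive cells) / total nuclei, and should reach 90%. Test a thaw too, since this cutoff rests on one laboratory's experience. Then divide the cells your experiment needs by the viable trophoblasts recovered per placenta, allowing enough donors for biological replication.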